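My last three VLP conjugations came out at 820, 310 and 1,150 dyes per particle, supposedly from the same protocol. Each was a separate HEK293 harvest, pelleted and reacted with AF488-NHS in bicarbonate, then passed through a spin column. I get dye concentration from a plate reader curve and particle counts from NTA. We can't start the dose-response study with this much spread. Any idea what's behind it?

My best bet is that you're counting dye that isn't on VLPs. Pelleting brings down serum proteins and vesicles in amounts that vary by harvest, and NHS labels them all. I'd check these in order:

1. Labelled protein or free dye may be getting through cleanup. Desalting columns pass proteins and leak dye when overloaded. Run each existing batch over qEV or Sepharose CL-4B and remeasure the particle peak. If the ratios converge, add SEC before and after labelling.

2. NTA counts may be drifting. Measure all three in one session with fixed settings, at 20 to 100 particles per frame. Look for aggregation, which inflates dyes per particle.

3. The reaction may vary because the ester has hydrolysed or leftover medium competes for it. Use fresh dye in anhydrous DMSO and fresh bicarbonate at pH 8.3, for one hour at fixed particle and dye concentrations.

4. If these are Gag VLPs, vesicles can take most of the dye even as a minority, so your average may track vesicle content. With fluorescent Gag in a separate colour, compare each batch's Gag-positive and total NTA counts, and image both colours to see which particles are labelled.

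Next time, label one purified harvest in triplicate alongside the other two. Tight replicates with differing harvests point to composition, such as vesicle content, which SEC won't fix but an iodixanol gradient can improve. Read samples and standards in 0.1% Triton X-100 to reduce quenching, keeping NTA aliquots free of detergent.

If the spread persists, pool enough purified material for the whole dose-response study, label it once and freeze single-use aliquots, checking that one survives thawing and that the VLPs themselves carry dye.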